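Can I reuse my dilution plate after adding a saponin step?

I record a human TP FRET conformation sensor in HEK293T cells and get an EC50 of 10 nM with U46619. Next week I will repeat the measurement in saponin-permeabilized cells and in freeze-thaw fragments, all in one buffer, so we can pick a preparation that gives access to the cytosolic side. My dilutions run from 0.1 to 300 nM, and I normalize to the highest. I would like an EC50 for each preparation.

Make a new plate that reaches 10 µM. TP, like several other prostanoid receptors, can lose affinity once the cell is opened. Plan on roughly 50 to 100 nM after saponin and 100 to 300 nM in fragments. Using a conformation sensor removes amplification, but it cannot stop binding from changing, and neither can a shared buffer. You might end up calling a half-maximal response 100%.

Use 3, 10, 30, 100, 300, 1,000, 3,000 and 10,000 nM. With spare material, first apply 100 nM and then a saturating dose to the same sample. If the first gives a fraction f of the full response, the EC50 is about 100 nM × (1 − f)/f for a slope of one, and you can recentre there.

Experience varies among labs, so test this with intact cells in the same session. Look at the unnormalized baselines and amplitudes, and make sure all three curves plateau. If the EC50 rises, faster agonist washout would support a real drop in affinity. State the preparation beside each number.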